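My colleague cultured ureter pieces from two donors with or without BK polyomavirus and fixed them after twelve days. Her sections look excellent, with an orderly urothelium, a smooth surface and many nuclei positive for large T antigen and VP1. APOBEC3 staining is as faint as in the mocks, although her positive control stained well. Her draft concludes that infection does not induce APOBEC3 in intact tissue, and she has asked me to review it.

The harvest was probably too early to support that conclusion. Viral proteins can be abundant at two weeks while APOBEC3 is barely detectable, because it appears later, as infected cells break down and are extruded. She should repeat with infected and mock pieces fixed at about day 21. Evidence for that exact day is thin, so she must confirm inclusions and VP1-positive cells leaving the surface. She should then co-label VP1 and APOBEC3 at several levels and separately score the virus-negative cells bordering those sites, where most signal is expected.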